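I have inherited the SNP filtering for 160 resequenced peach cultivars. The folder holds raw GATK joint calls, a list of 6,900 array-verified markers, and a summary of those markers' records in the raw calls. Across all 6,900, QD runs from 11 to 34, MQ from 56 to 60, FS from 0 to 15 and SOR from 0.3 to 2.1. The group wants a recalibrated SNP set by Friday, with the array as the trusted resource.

Recalibration learns what a good SNP looks like from our own annotations at the trusted positions. That causes trouble when verified markers are poorly called, because the model absorbs their defects and a sensitive tranche drops its cutoff to keep them. I would remove any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Here, though, the summary covers every marker in this very callset, and even the worst values pass comfortably. I have nothing to remove. I will use all 6,900 for training and truth and apply the 99.9% tranche as usual.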